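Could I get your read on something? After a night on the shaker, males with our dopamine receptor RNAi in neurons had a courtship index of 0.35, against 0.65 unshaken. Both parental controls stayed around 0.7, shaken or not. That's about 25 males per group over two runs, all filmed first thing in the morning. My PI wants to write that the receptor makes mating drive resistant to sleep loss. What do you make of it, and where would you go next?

Your PI's reading fits, since only males with reduced receptor are vulnerable, but "sleep loss" and "mating drive" both go beyond the data. The knockdowns might simply tolerate shaking badly or be too sluggish to chase. For now I'd write that neuronal knockdown sensitizes courtship to overnight mechanical deprivation, backed by a genotype by treatment interaction test. Keep "overnight", because normal males tend to withstand one night but court less after 16 hours.

First, measure walking speed and courtship latency in the existing videos. Normal walking with delayed courtship favors motivation.

Next, do a third run with sleep monitoring in all genotypes, because the controls may just lose less sleep. Include a group given the same total shaking in half the window, ending at the same time, to separate sleep loss from mechanical stress, and another allowed recovery sleep. Try 16 hours too, to see whether your controls then drop. If the effect tracks sleep loss, confirm it with an independent RNAi, then use GAL80ts to exclude a developmental cause.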